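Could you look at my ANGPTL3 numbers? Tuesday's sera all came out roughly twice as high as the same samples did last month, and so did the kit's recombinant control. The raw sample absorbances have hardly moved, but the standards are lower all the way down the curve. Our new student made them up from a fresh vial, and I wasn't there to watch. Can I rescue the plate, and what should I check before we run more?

The standards were almost certainly made up at about half strength. Your sample absorbances are unchanged and the control doubled too, so the assay worked and a weak curve has inflated everything read from it.

The likeliest slip is reconstitution in twice the volume, or an extra twofold dilution when making the top standard. Next comes incomplete dissolving, or powder lost on opening. The fresh vial could also hold a different amount, particularly if it is from another lot, or have been stored badly. Ask the student to walk you through what they did, and compare their notes with the vial label and the volume left. Overlay the two curves as well: if each Tuesday standard matches the next one down from last month in a twofold series, the starting concentration was halved.

The plate is probably rescuable. If you can document the error, enter the true standard concentrations, refit, and accept the results provided the control falls in range and the repeated sera agree with last month's. Samples above the corrected top standard need rerunning. If the cause stays unknown, you could rescale using the repeated sera, provided their ratio is consistent across the range, but treat those values as provisional and repeat anything destined for publication. Avoid borrowing last month's curve, because colour development varies between plates.

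Before running more, use a few strips to compare Tuesday's stock, if it has been stored properly, with a new vial you prepare together, including the control and two or three known sera. Spin the vial briefly, add the stated volume, and allow 15 minutes with gentle mixing. If the new curve recovers, the problem was Tuesday's preparation or that vial. If it is also low, check the pipette and diluent, then send the supplier both curves and the lot numbers.

A bench sheet with the exact volumes, plus a frozen serum pool on every plate, should prevent or catch a repeat.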